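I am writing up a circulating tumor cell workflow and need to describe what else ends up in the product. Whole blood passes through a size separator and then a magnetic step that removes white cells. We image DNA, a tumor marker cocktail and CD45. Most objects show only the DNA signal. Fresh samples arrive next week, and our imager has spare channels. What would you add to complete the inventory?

The telling detail is that your objects show DNA alone after a size cut and an antibody-based depletion. A nucleus stripped of its cytoplasm can pass both steps, and further surface antibodies will leave it blank. Such bare nuclei can form roughly half the background, well ahead of erythroblasts.

Give your first spare channel to fluorescent concanavalin A, a lectin that labels the nuclear envelope. Because it also binds cell surfaces and exposed internal membranes, choose its concentration and cutoff using whole cells and isolated nuclei prepared like your samples. Add CD16 to CD45, and include glycophorin A, CD41 and brightfield.

After excluding tumor-marker-positive objects, call lectin-positive, lineage-negative events bare nuclei, checking that they have no visible cytoplasm. Assign leukocytes by CD45/CD16, erythroblasts by glycophorin A, and megakaryocytes by morphology and an unbroken CD41 outline. Each class must be negative for the other three stains.

Tabulate counts per milliliter of blood and shares of background, including an unclassified row. Coverage can exceed 90%, but that expectation rests on little data, so verify it in patient and healthy blood.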